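It seems safe to give an enzyme its natural partner. Yet glutathione, which speeds some fungal transferases on a test ester, suppresses others, probably by obstructing the ester's site. Screening only with it misses working enzymes.

One buffer for two polysaccharides seems equally safe. But ordinary assay calcium suffices for native mannan to bind a lectin, while its carboxylated derivative needs more, possibly because of its charge. In both cases, equal treatment hides ability.

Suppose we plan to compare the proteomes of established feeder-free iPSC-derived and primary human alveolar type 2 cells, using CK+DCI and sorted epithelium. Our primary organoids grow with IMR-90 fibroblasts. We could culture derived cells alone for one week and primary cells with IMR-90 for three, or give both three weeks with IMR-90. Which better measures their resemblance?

The second option applies one candidate's requirements to both, and borrowed conditions tend to depress the borrower's performance. The fibroblasts stand where glutathione stood. Another lung fibroblast line, MRC5, reduces SFTPC in derived cells within a week and makes some KRT17-positive. IMR-90 may do so too, exaggerating the proteomic differences.

Choose the first option, keeping the derived cells feeder-free. Plate them about seven days before harvest and primary cocultures about 21, aiming for comparable confluence. To settle whether IMR-90 has this effect, compare SFTPC and KRT17 after one week with and without it. Report the unequal feeders and durations with the results.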